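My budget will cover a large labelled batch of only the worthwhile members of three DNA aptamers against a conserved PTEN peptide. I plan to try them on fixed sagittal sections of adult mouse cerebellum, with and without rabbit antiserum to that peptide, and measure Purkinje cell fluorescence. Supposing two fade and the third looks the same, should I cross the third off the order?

No, because this antiserum can mask one aptamer's site on the peptide while leaving another's free. You could be discarding a real binder, so test it on beads.

1. Bind the antiserum's antibodies to protein A beads and wash, making a pre-immune set too.
2. Give half of each set 3 µM peptide for an hour, leaving half without. Wash three times.
3. Add 1 µM aptamer for an hour, running a blocked aptamer separately as a negative control.
4. Wash three times, elute with 0.15 M NaOH, and add equimolar HCl.
5. Quantify replicates by real-time PCR with a standard curve, and calculate the plus-peptide to minus-peptide ratio.

A free site can give around 20-fold on immune beads alone, though that is no threshold. A flat ratio calls for confirming capture and leaves specificity unresolved.

Next, stain with 250 nM aptamer premixed with a 50-fold molar excess of recombinant PTEN, expecting fading, and blot an aptamer pull-down for PTEN. Include an unrelated aptamer in both. Neither rules out other targets, so knockout sections are better evidence. Leave the third on your list while you do this.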